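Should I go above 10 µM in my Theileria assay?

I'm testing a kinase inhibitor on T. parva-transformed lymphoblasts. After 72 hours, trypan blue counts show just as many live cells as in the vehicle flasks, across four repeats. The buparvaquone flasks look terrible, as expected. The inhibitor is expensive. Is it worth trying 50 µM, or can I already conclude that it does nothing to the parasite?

Best answer: Trypan blue counts come from lymphoblasts with intact membranes, each of which houses a schizont with many nuclei. A cell that has lost a good share of those nuclei can still exclude dye and keep dividing for days. Even parasite loss on the scale of buparvaquone's can go unnoticed, so you haven't yet learned whether your inhibitor works. Killing cells at 50 µM wouldn't tell you either, as that could be plain toxicity.

Stay at 10 µM and look inside the cells. Run inhibitor, vehicle and buparvaquone (50 ng/mL) for 48 hours, make cytospins, and stain with DAPI plus anti-H3K18me1. Tally the parasite nuclei in each of 50 or more cells per treatment, and do the experiment three times.

Your effect is 1 − (treated average / vehicle average). If it clears control noise, say by three standard deviations, you have a hit even though the flask looks healthy. Follow up with lower doses and a second line. We don't know how common such compounds are, and yours may well be inactive, but you need the slides to say so.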